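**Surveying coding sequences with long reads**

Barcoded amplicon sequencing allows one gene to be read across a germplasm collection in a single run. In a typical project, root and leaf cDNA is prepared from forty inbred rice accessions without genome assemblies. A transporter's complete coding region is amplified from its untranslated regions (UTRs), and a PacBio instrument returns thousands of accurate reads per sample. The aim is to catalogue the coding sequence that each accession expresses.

Amplicon reads are drawn from molecules that have already competed in PCR. Even a homozygous accession may supply two competitors, because duplicated first exons can join the same downstream exons. When their 5′ UTRs differ, the forward primer may favour one so strongly that a minority transcript yields most reads. Deep sequencing only measures that distorted mixture more precisely, and replicate libraries reproduce it. The essential safeguard is to build a second forward primer into the original design.

1. Inspect the reference for additional exon copies, extending many kilobases upstream. Identical copies there may have diverged elsewhere.
2. Place at least two non-overlapping forward primers in the 5′ UTR, one adjacent to the start codon and another farther out. Use each separately with a shared 3′ UTR primer on every accession, including those that amplify well.
3. Barcode each combination of accession, tissue and primer individually. Retain all product sizes.
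4. Count reads within each reaction. Seeing a form at amplicon frequency f at least once with 95% probability takes ln(0.05)/ln(1−f) reads, or about 300 at 1%.
5. Cluster reads with their UTRs attached. A rare coding variant tied to a distinctive UTR suggests a second copy, so check the other primer's reads before filtering it out.
6. Record a single sequence only when both primers support it and no alternative recurs beyond splice variants and background errors. Otherwise, sequence the genomic locus and upstream region, attribute each transcript to a copy or allele, and catalogue all confirmed forms.

Where relative abundance matters, perform 5′ RACE from a shared exon. Establish which accessions carry each copy by copy-specific genomic PCR, verifying absences by sequencing. An intact coding sequence does not prove activity, so suspected loss of function calls for complementation.

Evidence on how often primers reverse a majority is thin, and a sufficiently divergent copy can evade both primers. The precaution matters less where every accession is known to have one copy and conserved UTRs.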